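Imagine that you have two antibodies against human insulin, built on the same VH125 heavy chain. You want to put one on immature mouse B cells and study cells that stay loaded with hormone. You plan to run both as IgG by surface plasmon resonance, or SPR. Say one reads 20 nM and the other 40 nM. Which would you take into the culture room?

I hope you would take both. The apparent runner-up can hold insulin around ten times longer once it is a receptor, perhaps because of the format, perhaps because of the assay conditions. SPR will tell nanomolar from micromolar for you. For a contest this close, your best bet is the cell itself. Gate on equal receptor levels, measure the fraction occupied, then add excess unlabeled insulin and watch the label leave. Before forecasting capture in a mouse, confirm the order at 37 °C with mouse insulin. For your cultures, choose whichever fills better and holds longer.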